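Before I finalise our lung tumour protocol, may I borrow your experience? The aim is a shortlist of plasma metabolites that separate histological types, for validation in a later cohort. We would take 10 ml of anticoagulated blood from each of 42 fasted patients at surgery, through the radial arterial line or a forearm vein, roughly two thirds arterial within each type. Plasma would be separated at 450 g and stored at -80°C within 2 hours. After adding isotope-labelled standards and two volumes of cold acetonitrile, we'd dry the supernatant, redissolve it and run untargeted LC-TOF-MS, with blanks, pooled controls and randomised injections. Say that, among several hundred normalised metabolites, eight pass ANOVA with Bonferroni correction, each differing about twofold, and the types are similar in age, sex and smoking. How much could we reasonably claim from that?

The main question is whether anything besides histology could produce twofold differences between these groups. Mixed sampling sites are one candidate, since arterial and forearm venous blood differ in lactate, some amino acids and other metabolites exchanged by tissue. However, the arterial share is about the same in each type. Even a twofold site effect, combined with a chance imbalance of ten percentage points, would shift group means by only about 6%. Mixing sites therefore mostly adds scatter, which could hide candidates but is unlikely to create them.

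The gentle spin also deserves thought. At 450 g, many platelets remain and release their contents on freezing and extraction, contributing compounds such as taurine and serotonin. To generate a twofold difference, platelet carryover would have to differ at least about twofold between types. That is unlikely with uniform handling, although such hits might transfer poorly to a cohort using platelet-poor plasma.

Finally, anaesthetics and other perioperative drugs will appear in an untargeted run. They would mislead only if treatment or sampling time tracked histology, and nothing described suggests this. Drawing blood at a fixed point before resection and identifying the hits would address that possibility.

The result would reasonably support a shortlist of eight plasma metabolites associated with histological type in this surgical cohort, which is the stated aim. Passing Bonferroni correction across several hundred tests makes chance an unlikely explanation, although selection from 42 patients probably inflates the effect sizes. Pairwise comparisons should establish which types each metabolite separates, and authentic standards should confirm their identities. Tumour origin, independence from stage and diagnostic accuracy would remain unproven. The protocol can go ahead, with the eight candidates then measured by a targeted assay in the later cohort.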